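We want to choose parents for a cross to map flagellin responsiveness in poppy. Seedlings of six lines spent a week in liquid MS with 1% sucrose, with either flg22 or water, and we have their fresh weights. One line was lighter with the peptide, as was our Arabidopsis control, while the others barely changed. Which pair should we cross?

A seedling's weight reflects its medium as well as its genotype. Inhibition, 100 × (1 − mean treated weight / mean mock weight), therefore approaches zero either when perception fails or when the medium hides the response. Sucrose at 1% can hide it in poppy while Arabidopsis still responds. It follows that your contrasting parents might be equally responsive. Evidence for this masking is limited, so test the lines with mock and flg22 at both 0% and 1% sucrose, keeping everything else constant. Choose parents only if their difference persists reproducibly without sucrose.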